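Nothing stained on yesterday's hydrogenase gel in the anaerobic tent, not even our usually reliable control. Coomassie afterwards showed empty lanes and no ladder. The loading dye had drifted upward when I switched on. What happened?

The polarity was almost certainly reversed. The dye and most proteins are negatively charged in a standard native gel, so they moved up out of the wells into the upper buffer. That explains the missing ladder too, and gives you no reason to suspect your extracts or stain. Those loaded samples are lost, so you will need fresh aliquots.

1. Trace both leads from the tank to the power supply with the power off. The upper or inner chamber must connect to negative (black), and the lower or outer chamber to positive (red). Look especially at the tent feedthrough and extension leads, where connections are easily crossed.
2. Check that the lid and electrode assembly are the right way round. If everything looks correct, test each unplugged lead for continuity with a multimeter, or try another set.
3. Replace the running buffer with fresh anoxic buffer, and run dye alone in a spare lane of a new gel for five minutes at about 100 V. It should move down into the gel.
4. Load your samples, control and ladder, and watch them enter before leaving. If dye ever rises again, switch off immediately and correct the leads, then reload if you need to compare intensities.

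Once it runs properly, label the connectors on both sides of the tent wall.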